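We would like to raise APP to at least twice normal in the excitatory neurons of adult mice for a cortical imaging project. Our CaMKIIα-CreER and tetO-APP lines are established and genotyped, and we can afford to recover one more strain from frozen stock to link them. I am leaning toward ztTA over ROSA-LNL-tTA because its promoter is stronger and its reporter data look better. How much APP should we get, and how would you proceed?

Spend the money on ROSA-LNL-tTA. It should put cortical APP a little above twice normal. With ztTA, plan on normal levels and no detectable transgene. Promoter strength helps only if every step from excision to responder activation works, and success with a reporter does not establish that for your cross.

Keep the first breeding small, because any untested combination can be silent. Produce about eight heterozygous triples and leave half untreated to measure leak. Add about four each of nontransgenic, responder-only and converter-plus-responder mice.

At eight weeks, give 180 mg/kg tamoxifen intraperitoneally daily for five days, having piloted tolerability because deaths can occur. Collect cortex two weeks later. Confirm human protein with 6E10 and a positive control, then probe with Y188. Your fold level is sample APP/GAPDH divided by mean nontransgenic APP/GAPDH. Expand if it reaches your target of 2.

Nobody knows why ztTA fails here, and the evidence is confined to one laboratory and responder. It may work elsewhere, but I would not risk your only recovery on it.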